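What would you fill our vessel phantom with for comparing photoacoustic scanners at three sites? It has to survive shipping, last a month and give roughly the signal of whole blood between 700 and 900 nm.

I would use copper sulfate in deionized water, starting at 0.2 M, or 50 g of the pentahydrate per liter. It absorbs at about 5 per cm at 800 nm, close to whole blood, and it will not bleach or settle over a month. A few drops of dilute sulfuric acid, to about pH 3, keep it clear.

Its spectrum peaks near 800 nm and falls by roughly 40% at 700 nm, so it only approximates blood. Equal absorption also does not guarantee equal signal, because the efficiency of converting heat to sound differs. Compare it once with fresh blood in the same tubing and adjust the concentration.

Make one batch, degas it and seal it in FEP or PTFE tubing with plastic fittings, since it corrodes many metals. It must not touch a gel background, into which it would diffuse. Ship it protected from freezing, with spare solution for refilling, and check the absorbance of a tenfold dilution before and after the study.

If you need to compare oxygen saturation estimates, copper and nickel sulfate mixtures give adjustable spectral slopes, although nickel is more hazardous. India ink is simpler to ship and has a smoother spectrum, but can settle and stain tubing.

Have all sites scan at the same measured temperature, because aqueous signals change by about 4% per degree near room temperature.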